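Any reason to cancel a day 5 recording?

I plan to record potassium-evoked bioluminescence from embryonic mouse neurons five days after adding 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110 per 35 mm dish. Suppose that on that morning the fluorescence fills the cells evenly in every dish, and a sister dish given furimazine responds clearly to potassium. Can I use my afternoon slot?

Yes. The worry at this dose is that Orange CaMBI 110 collects into fluorescent puncta, ordinarily extensive by day 5, and neurons with puncta give little light and fail to respond. Widespread puncta would call for a fresh culture, using the indicator BRIC or recorded on day 4.

Your morning check settles the matter, because your cells are diffuse and the sister dish responds. Select cells by fluorescence beforehand as usual, reporting any punctate ones you omit. Then add 100 µM furimazine, depolarize with about 30 mM final potassium, and record that afternoon.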